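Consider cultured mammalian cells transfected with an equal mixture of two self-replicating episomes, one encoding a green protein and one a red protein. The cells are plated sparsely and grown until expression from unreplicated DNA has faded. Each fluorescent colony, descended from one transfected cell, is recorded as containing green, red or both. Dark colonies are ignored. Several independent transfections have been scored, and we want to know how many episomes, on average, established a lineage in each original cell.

Estimate a separate mean for each colour from the green-only (G), red-only (R) and two-colour (B) counts, and then add the means. Equal amounts of DNA need not establish equally often.

To derive the estimates, let green and red founders be independent Poisson variables with means λg and λr. A cell escapes green with probability a = exp(−λg) and escapes red with probability b = exp(−λr). Among N cells, we therefore expect

G = N(1 − a)b, R = Na(1 − b) and B = N(1 − a)(1 − b).

Division removes the unknown N, leaving B/R = (1 − a)/a and B/G = (1 − b)/b. Hence

λg = ln(1 + B/R) and λr = ln(1 + B/G).

The total is λ = λg + λr, and green's share is p = λg/λ.

Only when a = b does the two-colour fraction f reduce to tanh(λ/4), giving λ = 4 artanh(f). Any imbalance lowers f at the same λ, so this shortcut is a lower bound. With a strong skew, it can give half the true value or less.

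Calculate the estimates for each transfection. If the totals agree, fit one λ with a separate p for each by maximising the sum of G ln(Pg) + R ln(Pr) + B ln(1 − Pg − Pr). Conditioning on fluorescence gives Pg = (exp(pλ) − 1)/(exp(λ) − 1), and Pr uses 1 − p instead.

Resample whole transfections for intervals. Precision depends on the smaller single-colour count, and a zero there leaves λ unbounded above. Report p, λ and the mean per fluorescent colony, λ/(1 − exp(−λ)).

Finally, two parameters always fit three proportions, so test the model across conditions. Confirm co-delivery early with non-replicating reporters, compare linked with separate delivery where feasible, and vary the dose tenfold. A stable λ argues against limiting delivery. The result averages detectable lineages only and assumes no transfer between cells.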